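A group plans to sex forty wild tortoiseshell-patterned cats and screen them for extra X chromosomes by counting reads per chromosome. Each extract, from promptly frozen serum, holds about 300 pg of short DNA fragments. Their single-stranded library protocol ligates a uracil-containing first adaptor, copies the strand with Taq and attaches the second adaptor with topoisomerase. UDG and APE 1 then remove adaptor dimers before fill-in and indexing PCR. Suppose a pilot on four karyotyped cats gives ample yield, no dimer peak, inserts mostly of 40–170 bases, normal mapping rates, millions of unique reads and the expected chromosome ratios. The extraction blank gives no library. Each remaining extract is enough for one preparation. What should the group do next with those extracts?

Start with what 300 pg contains. A haploid cat genome weighs a little under 3 pg, so each extract holds about a hundred genome copies, broken into a few billion fragments. That is thin coverage for any single locus, but chromosome counting pools fragments across enormous regions. Recovering just one in a thousand still gives millions of molecules.

The X is roughly five percent of the genome. With two million unique reads, a cat with two copies gives about 100,000 X reads, with counting noise near 0.3 percent. Gaining or losing a copy shifts that count by about half, so the signal exceeds the noise more than a hundredfold. Reads specific to the Y then distinguish XXY from XX.

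Could the cleanup destroy real library molecules? UDG and APE 1 cut at uracil, and the first adaptor contains uracil whether or not it carries an insert. That would deserve attention in an untried protocol. But serious destruction would leave low yields or heavily duplicated reads, and the pilot gave ample yield with millions of unique reads. PCR cannot create that diversity. Whatever is lost there, or at the topoisomerase step, enough survives.

Taq makes errors, but far too few to misplace many reads of this length. Bias from base composition could shift chromosome counts, yet the ratios matched four known karyotypes. Reagent contamination is also an unlikely explanation, since the blank gave nothing and the reads mapped normally.

Some tortoiseshell cats are mixtures of XX and XY cells. Substantial mixtures should show intermediate X and Y doses, although a minor cell line, or one absent from blood, could escape notice. Changing the library chemistry would not remove that limit, and would stake irreplaceable extracts on a method with less evidence behind it.

The group should prepare the remaining extracts with the piloted protocol unchanged and sequence them to similar depth. I would work in modest batches, so that one handling mistake cannot consume everything, and carry a blank in each. An occasional sample may fail, but I am confident that going ahead is right.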